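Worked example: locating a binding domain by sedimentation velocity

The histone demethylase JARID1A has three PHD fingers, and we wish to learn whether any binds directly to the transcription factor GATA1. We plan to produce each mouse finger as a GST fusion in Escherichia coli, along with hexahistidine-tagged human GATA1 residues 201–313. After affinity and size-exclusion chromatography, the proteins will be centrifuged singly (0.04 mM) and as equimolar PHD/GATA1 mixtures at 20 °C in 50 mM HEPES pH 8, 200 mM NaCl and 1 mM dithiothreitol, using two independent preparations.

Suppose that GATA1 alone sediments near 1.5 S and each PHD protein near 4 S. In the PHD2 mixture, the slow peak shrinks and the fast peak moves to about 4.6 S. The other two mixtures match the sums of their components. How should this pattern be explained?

Sedimentation velocity separates particles by mass and shape, so binding transfers material from a slow boundary into a faster one. The GST fusions dimerise, which explains their sedimentation near 4 S. In the PHD2 mixture, free GATA1 is depleted while the fast peak advances to 4.6 S, as expected when the small protein travels with the fusion.

Could GATA1 be binding GST itself? The PHD1 and PHD3 fusions carry the same tag at the same concentration and show no shift, which excludes that explanation. Because the proteins are purified, no bridging partner is needed. PHD2 therefore binds directly to GATA1 residues 201–313, whereas PHD1 and PHD3 show no detectable binding under these conditions.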